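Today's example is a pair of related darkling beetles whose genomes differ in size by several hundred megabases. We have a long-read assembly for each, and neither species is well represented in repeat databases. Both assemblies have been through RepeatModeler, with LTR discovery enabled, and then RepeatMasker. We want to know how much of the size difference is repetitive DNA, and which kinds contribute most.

Repeats accumulate when elements scatter copies around a genome, and when a unit multiplies head to tail. RepeatModeler targets the scattered kind, and RepeatMasker's own tandem search targets short units. Long satellite arrays can slip past both, so our tables could omit most of the tandem DNA, perhaps tens of percent of an assembly.

So we search again. In a copy of each assembly, replace the interspersed repeats with Ns to avoid recounting them. Run Tandem Repeats Finder on each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. Try a maximum period of 2000 instead of 500 on one chromosome, and keep it if coverage rises appreciably.

Convert the hits to zero-based BED and merge overlaps. Repeat content is the length of their union with the RepeatMasker intervals, divided by assembly length. List the added bases separately, and use that union for any softmasking.

Measure each beetle, because a tandem-poor genome gains little. And before you credit LINEs with the difference, run HiTE too and quote ranges. Pipelines can agree on interspersed totals while dividing them very differently.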